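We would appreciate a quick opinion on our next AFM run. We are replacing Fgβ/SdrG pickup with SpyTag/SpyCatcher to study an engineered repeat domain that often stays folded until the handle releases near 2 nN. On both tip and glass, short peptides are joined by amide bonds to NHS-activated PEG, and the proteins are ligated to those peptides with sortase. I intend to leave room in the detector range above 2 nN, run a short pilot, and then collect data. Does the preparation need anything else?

Your plan is reasonable as it stands. Switching to covalent pickup can cost force when proteins are held by fresh maleimide-thiol adducts. Those appear to strengthen through ring hydrolysis during repeated reversible pulls, an opportunity that a tether pulled once hardly gets. Your attachments are amide bonds on both sides, so there is no such ring in the load path. An alkaline soak or a conditioning routine would serve no purpose.

Calibrate the cantilever as usual and keep the extra detector range, since removing the handle's release may let you pull further. Use the pilot to confirm that the signal does not saturate and to find where the remaining links give way.

Keep curves that show the expected fingerprint and one clean detachment. When comparing handles, match the loading rate, taken as retraction speed times the force-displacement slope immediately before the break, using piezo displacement. Summarize each set by its median and upper percentiles. Report unfolding forces wherever the repeat opens, and otherwise give the force attained as the limit of what you tested.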